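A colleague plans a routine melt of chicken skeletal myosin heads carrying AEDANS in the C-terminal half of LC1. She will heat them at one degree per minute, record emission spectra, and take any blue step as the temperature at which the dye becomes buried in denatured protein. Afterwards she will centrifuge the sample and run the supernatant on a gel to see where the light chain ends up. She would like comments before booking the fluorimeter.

Add the free labelled light chain to the experiment, and examine its spectra before interpreting the melt. Heads labelled this way do show a blue step. However, the chain emits about 5 nm bluer when free than when bound, so the direction of the step cannot distinguish burial from release. Which of them produces it is unsettled.

I recommend the following procedure.

1. Reserve part of the labelled LC1 batch, so that the reference and the heads share a label site.
2. Remove unreacted dye from both by gel filtration or dialysis. Residual dye can make the free chain look redder than it is.
3. Record spectra of free LC1 and unheated heads in the same buffer at the same temperature. Repeat them enough to resolve a few nanometres.
4. Heat free LC1 on the planned ramp, since its emission may change as it warms.
5. Compare that whole series with the unheated heads. If the chain stays level or redder throughout, release alone cannot account for the step, and she should investigate burial or aggregation.
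6. If the chain is bluer at any point, retain both release and burial as candidates.

This comparison has been applied to myosin heads, although it has not been benchmarked against other approaches. It establishes only whether release is capable of giving a blue shift.

The gel will not close the gap. She can expect around half the light chain to remain soluble, but dye could still be buried on the remainder, or within soluble complexes. Centrifugation also cannot show when chains leave, because nothing separates until the heavy chain has aggregated.

With a bluer free chain, she should credit release only if an independent measurement shows that it coincides with the step and is extensive enough to explain it. Failing that, she should present the midpoint as a thermal change around the label and name both possible causes.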